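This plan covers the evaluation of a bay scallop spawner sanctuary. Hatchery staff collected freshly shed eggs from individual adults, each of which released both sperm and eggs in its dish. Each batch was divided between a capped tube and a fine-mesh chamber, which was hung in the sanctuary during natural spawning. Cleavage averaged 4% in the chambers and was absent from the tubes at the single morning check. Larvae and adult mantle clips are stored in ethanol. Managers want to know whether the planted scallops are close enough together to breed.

Counts like these can arise when a little sperm drifts in from neighbours, or when none arrives and eggs are fertilised by their own parent's sperm, carried over from the dish. Bay scallops can self, and blank tubes do not exclude this. Individuals may differ in self-compatibility, and a single check misses anything that happens later. Subtracting the tube value could therefore credit the sanctuary with breeding that never occurred.

The analysis will rest on parentage. We will type larvae and adults at several hundred filtered SNPs, listing each egg donor among the possible fathers and allowing for typing errors and unsampled adults. Selfed larvae should have only maternal alleles and keep about half the donor's heterozygous loci. Outcrossed larvae will have alleles the donor lacks.

Managers will receive total fertilisation multiplied by the outcrossed share of genotyped larvae. If genotyping fails, we will present 4% as a ceiling that could consist wholly of selfing.

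Evidence for delayed selfing is slim and comes from coral, so next season we will check for it by recounting the tubes several hours later.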